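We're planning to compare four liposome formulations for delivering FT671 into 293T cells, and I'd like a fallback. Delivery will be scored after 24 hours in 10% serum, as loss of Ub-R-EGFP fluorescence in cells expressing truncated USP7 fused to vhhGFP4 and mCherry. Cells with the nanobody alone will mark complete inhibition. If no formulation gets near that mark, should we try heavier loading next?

Your mark is set by taking the enzyme away, while perfect delivery would only silence it where it sits. Occupying a target can change a readout all by itself. Gene editors see this when a prime editor's nicking enzyme, simply aimed at a gene, lowers its protein without writing an edit, for reasons still unknown.

In your cells, the occupant is USP7 and the target is the reporter. With so strong a nanobody, even dead enzyme holds fluorescence near maximum, above nanobody alone, perhaps by blocking access to the reporter. Successful delivery would look like failure, and more drug wouldn't help.

Change the tether first, ideally now. The R35Q substitution in vhhGFP4 weakens binding so that the enzyme is still recruited but must be active to rescue well. Confirm that active and dead fusions separate at comparable mCherry, and that free FT671 lowers EGFP within 16 to 24 hours. Then compare the four formulations in those cells at your original loading.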